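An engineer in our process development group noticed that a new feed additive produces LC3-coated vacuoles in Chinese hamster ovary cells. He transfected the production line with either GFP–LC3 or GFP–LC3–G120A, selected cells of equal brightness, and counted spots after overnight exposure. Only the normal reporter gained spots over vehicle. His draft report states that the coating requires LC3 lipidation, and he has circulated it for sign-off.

A fluorescent spot appears when tagged LC3 gathers at a site that the cell's untagged LC3 can also reach. The G120A mutation prevents lipidation of the reporter alone, so the hamster protein is still lipidated and may be recruited first. A mutant that cannot bind and a mutant that has been displaced then give the same picture, however carefully brightness is matched.

For now, the report should say only that G120A was not recruited in the presence of endogenous lipidated LC3. Settling the requirement takes cells in which no LC3 is lipidated.

He should obtain an ATG5 knockout of the production line and verify by immunoblot that LC3-II is absent even after chloroquine. Each reporter then goes separately into knockout and parental cells. Each of these four cultures receives vehicle, additive, or a two-hour starvation, giving twelve conditions. Starvation should raise counts only in parental cells carrying normal GFP–LC3.

Induction is the treated count per cell minus the vehicle count for the same line and reporter. This matters because p62 accumulates in knockouts and can cluster unlipidated LC3 without any additive.

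Should both reporters respond in knockouts, his conclusion is reversed: lipidation is unnecessary, even if the lipidated form is favored when present. Should the response remain limited to the normal reporter in parental cells, his conclusion is supported, as long as knockouts still develop vacuoles. A knockout response from the normal reporter alone calls for a search for residual or ATG5-independent lipidation.

Finally, he should confirm with a membrane marker that the spots lie on vacuoles, then blot saponin-extracted cells for endogenous LC3 against a membrane protein loading control. Additive-dependent retention of LC3-I in knockouts, with no LC3-II, supports binding without lipidation. Similar retention in parental cells makes a knockout artifact less likely.

Masking rests on sparse evidence from a different system, and displacement remains a hypothesis. He may prove right, but sign-off should await this test.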